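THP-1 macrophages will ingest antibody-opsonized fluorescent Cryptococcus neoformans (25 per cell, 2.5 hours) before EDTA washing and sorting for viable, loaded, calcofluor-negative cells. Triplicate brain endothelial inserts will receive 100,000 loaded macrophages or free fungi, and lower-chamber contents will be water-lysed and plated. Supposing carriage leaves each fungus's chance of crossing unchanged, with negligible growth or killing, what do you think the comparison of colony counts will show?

The design matches the number of particles added, but plating after water lysis counts the fungi released from them. The comparison therefore depends on how many fungi each macrophage carries. Sorting for loaded, calcofluor-negative cells selects those with at least one internal fungus and no exposed ones, without limiting them to one. With 25 opsonized yeasts offered per cell for 2.5 hours, multiple uptake should be common.

If the mean load were three, for illustration, the macrophage inserts would receive 300,000 fungi against 100,000 in the free group. An identical crossing probability would then yield three times as many colonies, and replication would simply reproduce that bias. Lysing and plating a sample of each inoculum would allow crossing to be expressed as a fraction of input colony-forming units, or the fungal doses to be matched.

As designed, the macrophage group should give more colonies, by a factor roughly equal to the mean number of viable fungi per macrophage, even though carriage confers no advantage.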